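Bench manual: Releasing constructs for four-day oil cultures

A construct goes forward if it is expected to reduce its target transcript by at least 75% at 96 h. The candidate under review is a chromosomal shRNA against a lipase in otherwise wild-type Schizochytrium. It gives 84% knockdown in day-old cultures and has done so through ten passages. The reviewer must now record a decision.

1. Set the passage record aside. It compares equally young cultures, whereas repression in this organism weakens within a run.

2. Lower the early value before judging it. The host lacks RNA-dependent RNA polymerase, a possible cause, and supplying one recovers roughly 20% late on. Subtracting 20 points gives 64%, while dividing by 1.2 gives 70%. Both miss the threshold.

3. Hold the release and measure lipase mRNA in three transformants and the parent at 24, 60 and 96 h. The allowance is provisional, and some constructs lose little.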